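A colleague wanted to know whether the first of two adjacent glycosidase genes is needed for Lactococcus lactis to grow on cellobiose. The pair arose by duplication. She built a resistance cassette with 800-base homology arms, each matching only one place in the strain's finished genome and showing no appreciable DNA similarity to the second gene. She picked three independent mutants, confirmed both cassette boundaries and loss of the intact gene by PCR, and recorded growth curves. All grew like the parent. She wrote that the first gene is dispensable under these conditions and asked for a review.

Her conclusion stands. Knockouts in duplicated genes become hard to interpret when the cassette can recombine with either copy. Insertions may then be recovered almost entirely in one copy, leaving the copy responsible for the phenotype intact in every clone. Even a large collection of normal-looking mutants would then say nothing about the untouched gene.

Here, each homology arm has a single match, and the neighboring gene offers no alternative site. The cassette was directed at one known gene, and her routine PCR confirms that this gene was disrupted. There is no recovery ratio between copies to measure, so screening dozens of additional colonies would add nothing useful. Agreement among independent mutants also makes a chance secondary mutation an unlikely explanation.

She should report the result as planned, showing growth rates and final densities with their uncertainty beside those of the parent. Her wording is suitably narrow, since it says that the first gene is dispensable in this assay and makes no claim that the second substitutes for it.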